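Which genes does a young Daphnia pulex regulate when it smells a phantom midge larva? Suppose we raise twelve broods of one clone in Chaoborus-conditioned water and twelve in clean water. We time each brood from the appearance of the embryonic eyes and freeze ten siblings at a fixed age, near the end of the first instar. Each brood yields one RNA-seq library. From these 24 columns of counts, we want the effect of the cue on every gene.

The telling detail is "near the end of the first instar." Expression changes steeply as the molt approaches, so broods of identical age can occupy sub-stages that differ more than cue and control do.

For one gene, write approximately

log expression = a + bT + cP + noise,

where T is 1 for cue and 0 for control, and P is molt phase. Subtracting the group means gives

expected difference = b + c × (mean P in cue − mean P in control).

We want b. If exposed broods lag, a gene that rises toward the molt acquires a negative second term and looks repressed. Replication shrinks the noise but leaves a systematic lag intact. We therefore have to measure P.

1. Extract variance-stabilized counts for chitin synthase 1 (kkv) and neverland1 (nvd1). Both run from low after molting to high in premolt.
2. Plot principal components of about 500 highly variable genes, color the broods by these markers, and define sub-stages from the clusters.
3. Count each treatment's broods in each sub-stage. Compare only where both are replicated, reporting imbalance and exclusions. This is the decisive step, because it removes the largest gaps in P. If there is no split, retain everything.
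4. Estimate the remaining variation in P as the first principal component of the two markers. Had we sampled several stages, we would regress this score on stage and use the residuals.
5. Test b with a likelihood-ratio test of the count model `~ phase + treatment` against `~ phase`.
6. Confirm that the groups' scores overlap, since otherwise b and c cannot be separated. Compare adjusted and unadjusted fold changes, inspecting cuticle and protease genes without deleting them, as both terms may be real.

Whether the cue causes a lag is unproven. Our estimate omits effects acting through one, so examine that question by making P the outcome.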